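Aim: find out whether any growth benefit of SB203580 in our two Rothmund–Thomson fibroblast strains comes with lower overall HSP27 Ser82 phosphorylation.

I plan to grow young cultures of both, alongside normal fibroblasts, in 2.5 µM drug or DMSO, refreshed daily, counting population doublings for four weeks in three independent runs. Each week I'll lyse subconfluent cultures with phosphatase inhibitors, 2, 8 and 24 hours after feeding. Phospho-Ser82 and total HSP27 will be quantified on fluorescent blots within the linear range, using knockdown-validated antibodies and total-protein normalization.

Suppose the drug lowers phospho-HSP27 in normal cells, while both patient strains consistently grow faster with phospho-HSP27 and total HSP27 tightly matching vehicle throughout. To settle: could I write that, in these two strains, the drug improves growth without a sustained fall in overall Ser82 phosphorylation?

An unchanged phospho-HSP27 band is surprising with SB203580, since p38 normally drives Ser82 phosphorylation through MK2, so it is worth asking whether a real fall could vanish between the dish and the blot.

The drug might be inactive or exhausted between feeds. However, it lowers the signal in normal cells, is refreshed daily, and changes growth in the patient strains. Sampling at 2, 8 and 24 hours would catch suppression followed by rebound, and weekly sampling covers gradual adaptation. A brief dip could escape you, but that would not be a sustained fall.

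Phosphate could be lost after lysis, or the signal flattened by saturation or a cross-reacting band. Phosphatase inhibitors, linear detection and knockdown validation address these possibilities, and the normal cells show that the method can register a decrease. HSP27 can also move into insoluble material that is discarded if lysates are cleared. Yet a drug-induced shift of any size should alter the total HSP27 recovered, and yours matches vehicle throughout. That match, with total-protein normalization, also argues against increased abundance concealing less phosphorylation per molecule. Harvesting subconfluent cultures limits the chance that crowding in the faster-growing dishes offsets a decrease.

A lysate does average over cells and compartments, so a small pool could lose phosphorylation unnoticed, but your word "overall" allows for that. Another kinase, such as protein kinase D, might maintain Ser82, or the growth benefit might arise through another p38 substrate or a different drug target. These are possible explanations for your observation, and none contradicts it. They would matter if you claimed that the benefit was independent of p38 or HSP27, which your sentence does not.

I would go ahead as planned and use that wording. Given tight agreement with vehicle across all three runs, the risk of a hidden, sustained decrease is low, and I am fairly confident the statement would hold for these two strains at this dose.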